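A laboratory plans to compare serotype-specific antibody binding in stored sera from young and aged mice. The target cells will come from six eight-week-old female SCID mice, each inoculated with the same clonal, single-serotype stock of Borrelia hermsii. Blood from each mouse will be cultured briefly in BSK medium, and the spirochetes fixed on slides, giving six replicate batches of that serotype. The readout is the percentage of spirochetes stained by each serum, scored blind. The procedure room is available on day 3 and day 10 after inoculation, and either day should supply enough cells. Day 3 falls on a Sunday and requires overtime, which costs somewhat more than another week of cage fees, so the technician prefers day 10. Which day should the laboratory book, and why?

The case for day 10 is that SCID mice make no functional antibody, so they should not clear the inoculated serotype and relapse with another. Yield is adequate on either day. Some SCID mice become leaky, but that is uncommon at eight weeks, so I won't base the choice on it.

What happens to the clone as it multiplies, though? B. hermsii changes serotype by spontaneous gene conversion at its expression locus. Antibody selects among the variants but is not needed to produce them. In these mice, switched cells will arise and nothing serotype-specific will remove them. Taking typical values of one switch per thousand to ten thousand cells per generation, and three or four generations a day, I get roughly 0.1 to 1% variants by day 3 and 0.3 to 4% by day 10. That alone is modest, but it holds only if all serotypes grow equally well, which I don't know. A variant that does better in blood could take a much larger share over the extra week, and a different share in each mouse.

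Next the blood goes into BSK. Culture can also alter surface proteins, but it is brief and common to both options, and it won't restore purity. Fixation then preserves whatever mixture is present. Because the readout is the percentage of cells stained, a switched cell would count as a failure of a specific serum to bind, or as a positive if the serum also recognizes that variant. Blind scoring cannot distinguish these. Testing both age groups on every batch would balance some of the error, but differences in antibody breadth could still pass for differences in binding to the intended serotype.

Day 10 therefore offers a small saving and a free Sunday at some risk to the one property these batches must have. I can't say they would be badly mixed, but I am confident that the earlier harvest is the safer choice. I would book day 3 and pay the overtime.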